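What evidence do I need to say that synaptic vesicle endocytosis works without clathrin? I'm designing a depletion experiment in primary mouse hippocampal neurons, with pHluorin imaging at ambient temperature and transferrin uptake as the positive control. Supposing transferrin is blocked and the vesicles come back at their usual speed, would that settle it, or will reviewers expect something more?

It wouldn't settle it, because those two processes give out at different stages of depletion. Transferrin uptake has mostly failed by the time somatic clathrin is 75% gone, when retrieval still looks about normal. By around 90%, retrieval slows drastically too. Your control demonstrates inhibited receptor-mediated endocytosis without showing that you went far enough for vesicles. Different groups get different answers, and depth may not be the whole reason, so see what your preparation does.

Run a daily time course to about 90% loss, which takes around six days with Cre in floxed neurons. Each day, quantify somatic and bouton clathrin, uptake, and peak-normalized retrieval, then plot the two processes against protein remaining. A convincing block should reverse with wild-type heavy chain, leave acid-quenchable reporter on the surface, and occur with AP2 and dynamin undiminished. Showing a direct role additionally takes acute inactivation.

If you get a late, rescuable block, report clathrin dependence. If retrieval never slows, write that it tolerates your deepest measured depletion, and give that number.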